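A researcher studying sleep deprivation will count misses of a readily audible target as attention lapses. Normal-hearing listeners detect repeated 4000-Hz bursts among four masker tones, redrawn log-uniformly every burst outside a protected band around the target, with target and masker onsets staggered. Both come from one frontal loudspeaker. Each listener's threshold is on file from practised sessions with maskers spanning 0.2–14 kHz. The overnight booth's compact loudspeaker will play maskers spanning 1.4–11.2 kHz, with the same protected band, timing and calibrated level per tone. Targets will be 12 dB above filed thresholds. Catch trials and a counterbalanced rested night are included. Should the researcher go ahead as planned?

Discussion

A miss can count as a lapse only if an attentive listener would almost always have heard the target. The task is therefore to check whether 12 dB above the filed threshold still guarantees that in the booth.

Start with what carries over. Both arrangements use one frontal source, so no spatial cue is gained or lost. The onset stagger, which helps separate target from maskers, is unchanged. Level per tone and the protected band also match, so total masker power is similar and direct masking at 4000 Hz remains limited.

Next, compare the frequency ranges. The original 0.2–14 kHz covers about 6.1 octaves, whereas 1.4–11.2 kHz covers three. Four tones are still drawn each time, so their density around the target at least doubles. Previously, about half the draws fell more than an octave and a half from the target, where they were relatively easy to ignore. Now essentially none do. With randomly changing maskers, much of the difficulty lies in telling the target from plausible neighbours, and a protected band does not prevent that confusion. Thresholds could rise by several decibels or more, unequally across listeners. Because performance under this kind of masking often improves only gradually with level, even a partial loss of the margin could leave fully alert people missing targets.

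Then consider whether the controls rescue the measure. Catch trials reveal guessing, but an unheard target and an unattended one both produce no response. The rested night would expose a high miss rate only after the data were collected. Subtracting it would not isolate lapses either, since near threshold a slight loss of sensitivity or a stricter criterion after sleep loss also adds misses.

The researcher should not proceed on the filed values. I am fairly confident thresholds will shift, though unsure how far. Remeasure each rested listener in the booth with the actual maskers, set targets 12 dB above that result, and confirm near-perfect detection in a short block before the overnight sessions.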